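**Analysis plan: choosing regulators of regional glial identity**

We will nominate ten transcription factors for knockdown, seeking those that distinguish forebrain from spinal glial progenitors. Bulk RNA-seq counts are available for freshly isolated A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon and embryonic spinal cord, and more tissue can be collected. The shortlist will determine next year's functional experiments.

The obvious first move is to rank factors by regional fold change. That would favor neuronal genes, because over three quarters of the forebrain isolate is expected to be postmitotic neurons, however strictly these markers are gated.

We will instead rank from new samples. Both regions will receive about seven days in serum-free medium with 10 ng/mL bFGF on fibronectin/laminin, including two passages, to eliminate the weakly adherent, poorly surviving neurons. Sequencing will require βIII-tubulin-negative sister cultures. Because expansion may alter expression, candidates will be checked in tissue sections before knockdown.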